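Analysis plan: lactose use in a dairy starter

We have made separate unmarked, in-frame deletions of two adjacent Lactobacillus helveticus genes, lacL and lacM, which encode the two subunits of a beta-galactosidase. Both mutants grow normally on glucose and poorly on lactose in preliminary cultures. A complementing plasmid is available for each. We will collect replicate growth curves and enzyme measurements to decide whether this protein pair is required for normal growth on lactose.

Compare each deletion with the parent and its own complemented strain, and base the conclusion on whether the defect is rescued. The existing mutants are sufficient.

Matching, rescuable defects need more caution when the genes encode a sensor kinase and response regulator. There, the protein left behind may give or receive phosphate inappropriately, so a strain lacking both is needed to judge the requirement. LacL and LacM are subunits of one metabolic enzyme and have no such signalling activity. We will therefore follow the usual analysis without building a double deletion.

1. Prepare five strains: the parent with empty vector, each mutant with empty vector, and each mutant with its missing gene expressed at a near-native level.

2. Grow independent starter cultures on glucose, wash them, and inoculate lactose and glucose media at equal density. Include every strain in each run, randomise well positions, and repeat on separate days.

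3. Estimate growth rate as the slope of the natural logarithm of blank-corrected optical density against time during exponential growth. Average technical wells so that each independent culture contributes one value per medium. Report cultures that fail to grow.

4. For each sugar, fit growth rate against strain, with day as a block. Report each mutant's difference from the parent and from its complemented strain, with 95% confidence intervals. Call rescue complete only if the interval comparing the complemented strain with the parent excludes a meaningful shortfall, defined in advance.

5. Measure beta-galactosidase activity per unit of protein under identical inducing conditions, to check that activity is lost and restored along with growth.

6. If both mutants show lactose-specific defects that their respective genes rescue, conclude that the LacLM enzyme is required for normal growth on lactose in this medium. If either rescue fails, check plasmid expression and neighbouring transcripts before interpreting that mutant.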